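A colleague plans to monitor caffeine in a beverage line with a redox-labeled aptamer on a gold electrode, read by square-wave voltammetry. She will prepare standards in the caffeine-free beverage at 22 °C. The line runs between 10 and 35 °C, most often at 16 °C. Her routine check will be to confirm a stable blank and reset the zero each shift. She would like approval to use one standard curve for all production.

The matched standards are a good choice, but the plan never tests the response to caffeine at line temperature. A stable blank cannot stand in for that test.

Cortisol aptamers tethered in hydrogels on transistors show why. In buffer, a change of ten or fifteen degrees can abolish or invert their response while leaving target-free output about the same. Resetting the zero corrects neither failure. A caffeine aptamer on gold produces its signal differently and need not share this behavior, but the check is small compared with the cost of misreading production.

I would ask for the following before approval.

1. Use one electrode and the actual beverage base, equilibrated in turn at 10, 16, 22 and 35 °C.
2. At each temperature, measure a blank, a caffeine dose near the middle of the curve and one close to saturation, all in triplicate. Affinity depends on temperature, so the middle of the curve can move even when its plateau does not.
3. Repeat with a labeled nonbinding strand, and subtract its blank-corrected change from that of the aptamer.
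4. Tabulate the resulting responses with their signs. At each dose, compare direction and size with those at 22 °C, allowing for replicate scatter. This comparison decides whether the bench curve can be used.

If the responses differ, she should fill in the temperature range, record the direction at each point, and fit separate curves wherever there is a signal. A flat response would not show that the aptamer has stopped binding, and she should use titration calorimetry before drawing that conclusion.

I recommend approving the single curve only if sign and size are preserved at both doses. Otherwise, a thermostatted side stream seems the most promising next step. She should keep the aptamer, pilot that arrangement at a temperature giving a clear signal in either direction, and run her standards at the same temperature.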